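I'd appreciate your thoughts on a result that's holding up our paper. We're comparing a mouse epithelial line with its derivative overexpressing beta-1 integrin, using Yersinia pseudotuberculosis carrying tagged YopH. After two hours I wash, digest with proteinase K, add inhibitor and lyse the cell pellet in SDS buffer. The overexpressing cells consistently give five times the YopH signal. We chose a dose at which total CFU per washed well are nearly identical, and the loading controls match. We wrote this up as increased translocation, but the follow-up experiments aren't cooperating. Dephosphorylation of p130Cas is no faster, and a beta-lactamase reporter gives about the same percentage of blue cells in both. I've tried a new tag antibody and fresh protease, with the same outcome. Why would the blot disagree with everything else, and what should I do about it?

Your blot is most likely counting YopH inside internalized bacteria. Invasin binds beta-1 integrins, so overexpression should increase uptake. Those bacteria are protected from proteinase K, and SDS then releases their YopH. Total CFU can match while the intracellular share differs greatly, whereas p130Cas and the reporter respond only to effector that reaches the cytosol.

The quickest test is to reprobe your membranes for a bacterial cytoplasmic protein such as RpoA or DnaK, using an antibody that doesn't recognize the host homolog. A similar excess in the overexpressing line would strongly support this. Confirm it by inside/outside staining at the blot's dose and timing, counting both populations in about 150 cells per line to see whether YopH follows the internal count. Gentamicin protection, typically 100 µg/mL for an hour, is an alternative that counts only surviving internal bacteria.

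Then repeat the experiment with selective lysis. After protease and inhibitor, extract with about 1% digitonin for 20 minutes on ice, spin at about 15,000 g for 10 minutes, and blot supernatant and pellet for YopH, the bacterial marker and a host cytosolic marker. Treat bacteria alone the same way to check that they stay intact. Include a yopB mutant in both lines, which should give little soluble YopH. It will also be taken up more readily, making it a demanding control that needs its own uptake counts. Cytochalasin D is less informative because it can affect translocation as well as uptake.

If the difference survives in a clean, YopB-dependent soluble fraction, it could still include YopH delivered by internal bacteria, so check whether it persists at an early time when uptake is low. Also consider whether your functional assays have saturated. YopH acts within minutes, and the percentage of blue cells says little about the amount per cell. Try 5 to 30 minute time points and lower MOIs, and measure the blue to green ratio.

I'd hold the translocation claim until then. If soluble YopH is equal, your results agree, and with uptake confirmed the paper can report increased internalization without a detectable increase in translocation.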